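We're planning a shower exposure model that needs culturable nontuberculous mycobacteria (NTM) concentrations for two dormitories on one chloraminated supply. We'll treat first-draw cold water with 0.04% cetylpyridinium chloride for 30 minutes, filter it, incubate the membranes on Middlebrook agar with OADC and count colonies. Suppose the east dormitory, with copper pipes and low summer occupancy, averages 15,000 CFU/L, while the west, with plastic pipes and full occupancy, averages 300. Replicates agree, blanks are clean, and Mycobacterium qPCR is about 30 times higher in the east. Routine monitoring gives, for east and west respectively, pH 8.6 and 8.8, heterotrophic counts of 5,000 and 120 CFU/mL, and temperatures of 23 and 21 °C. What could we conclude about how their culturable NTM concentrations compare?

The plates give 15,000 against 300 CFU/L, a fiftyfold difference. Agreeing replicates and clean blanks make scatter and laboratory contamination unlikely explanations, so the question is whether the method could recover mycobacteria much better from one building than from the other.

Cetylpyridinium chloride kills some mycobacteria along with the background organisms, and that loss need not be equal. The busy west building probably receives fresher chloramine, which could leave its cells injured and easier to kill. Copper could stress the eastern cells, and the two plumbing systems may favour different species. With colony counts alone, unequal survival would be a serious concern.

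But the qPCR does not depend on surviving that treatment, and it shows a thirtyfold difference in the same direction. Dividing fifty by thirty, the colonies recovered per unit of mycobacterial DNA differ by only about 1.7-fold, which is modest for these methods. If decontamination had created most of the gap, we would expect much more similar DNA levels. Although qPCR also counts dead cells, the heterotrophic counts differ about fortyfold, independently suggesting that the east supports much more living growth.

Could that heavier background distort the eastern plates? It could, because we would be counting everything that grows, and decontamination only thins out the competitors. In the same units, the eastern background is five million CFU/L. Three survivors in every thousand would produce our whole count on this antibiotic-free medium.

Would the qPCR look any different if that were happening? Not necessarily. Stagnation can raise mycobacterial DNA and unrelated bacteria together, so the two ratios could match even if much of the DNA came from nonculturable cells and most colonies belonged to other genera. Their agreement therefore cannot vouch for the plates.

The consequences could be large. If, for illustration, one percent of eastern colonies and most western ones were NTM, the east would have 150 CFU/L and would rank lower. If half were NTM, it would remain far higher. No reasoning from these measurements can choose between those cases, but identifying the colonies can.

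For now we have presumptive counts only, with both the size and the direction of the culturable NTM difference unresolved. We should sequence randomly picked colonies from every sample, picking more where mycobacteria prove rare, and give the model counts scaled by each sample's NTM share. I am confident that the raw counts cannot support the comparison.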